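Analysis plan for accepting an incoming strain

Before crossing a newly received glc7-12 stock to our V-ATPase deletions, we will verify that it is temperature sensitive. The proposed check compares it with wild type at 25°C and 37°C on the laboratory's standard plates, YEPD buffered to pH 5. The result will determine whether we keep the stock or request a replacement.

Our standard plates alone could condemn a good stock, because pH 5 medium lets glc7-12 grow at 37°C. My own hunch is that it helps cells tolerate the defect.

We will therefore spot ten-fold dilutions of both strains on unbuffered YEPD as well, incubating both media at both temperatures for at least three days. Growth at 37°C on buffered plates is expected and will not count as reversion. We will accept the stock if it grows at 25°C but fails at 37°C on unbuffered plates where wild type grows.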